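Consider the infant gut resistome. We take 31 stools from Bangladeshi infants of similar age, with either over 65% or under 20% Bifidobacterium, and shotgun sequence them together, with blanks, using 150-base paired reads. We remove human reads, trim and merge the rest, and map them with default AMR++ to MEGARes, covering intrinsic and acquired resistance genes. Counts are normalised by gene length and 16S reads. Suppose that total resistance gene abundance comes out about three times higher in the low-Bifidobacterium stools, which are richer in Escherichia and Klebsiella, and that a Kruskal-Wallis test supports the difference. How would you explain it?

Your final number is database-matching gene copies per 16S copy, so it helps to follow both from the stool onwards. At extraction, Escherichia and Klebsiella lyse more readily than bifidobacteria, whose DNA may be partly left behind. That can distort the proportions, but your groups are widely separated in the recovered DNA, and shared processing is unlikely to invent the contrast. Human read removal, trimming and merging should not favour either group by anything near threefold.

Mapping is the most selective step, because reads without a MEGARes relative drop out. Ordinary Escherichia and Klebsiella chromosomes contain dozens of listed efflux, regulatory and envelope genes, plus beta-lactamases, whereas bifidobacteria contribute few matches. Without SNP confirmation, susceptible versions of drug target genes can count too. With dozens of matches per genome, a few times more enterobacteria could readily supply your whole difference. That belongs to the total you chose to measure, since it includes intrinsic genes, but it limits what you can say about acquired resistance.

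Finally, length correction stops long genes being overcounted, while the 16S denominator depends on who is present. These enterobacteria have seven or eight copies per genome, against roughly two to five in bifidobacteria. That enlarges the denominator in your low-Bifidobacterium stools, so it would tend to shrink the difference per cell.

I would explain the result as a real difference in community composition: the low-Bifidobacterium stools contain proportionally more Escherichia and Klebsiella, which carry many intrinsic resistance genes and often plasmid-borne ones as well. It does not by itself show threefold more transferable resistance, a higher load per gram, or active suppression by Bifidobacterium. To see how much is acquired, total those genes separately, exclude unconfirmed mutation-dependent hits, and plot both totals against enterobacterial abundance.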